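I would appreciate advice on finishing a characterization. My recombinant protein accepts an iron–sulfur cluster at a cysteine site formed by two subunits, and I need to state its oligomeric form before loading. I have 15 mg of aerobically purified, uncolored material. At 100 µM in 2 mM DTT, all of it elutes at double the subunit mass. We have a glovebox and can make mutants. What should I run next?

Most people would confirm the mass by light scattering and declare an apo dimer. That would leave the important question unanswered, because a metal acquired during expression can occupy the shared site and dimerize the entire preparation. Zinc would be invisible and would withstand your DTT.

Spend your effort on thorough chelation. Give one portion a night at room temperature in 25 mM MOPS, pH 7.0, containing 100 mM dipicolinic acid. A quick EDTA wash may not do the same job. Inject treated and untreated portions at 100 µM on one calibrated column in degassed reducing buffer, and look for a shift to monomer. Save some of each for metal analysis, as this explanation is inferred from sparse evidence.

Meanwhile, make the alanine mutant of the bridging cysteines and verify its fold. It should be monomeric regardless of treatment if that site is responsible.

In the glovebox, give chelator-free monomer 5 mM DTT and up to twelve equivalents each of ferric chloride and sodium sulfide overnight. Desalt and rerun promptly. Colored dimer from wild type alone completes the case for an apo monomer. If neither mutation nor confirmed stripping splits the original dimer, its interface is probably genuine.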